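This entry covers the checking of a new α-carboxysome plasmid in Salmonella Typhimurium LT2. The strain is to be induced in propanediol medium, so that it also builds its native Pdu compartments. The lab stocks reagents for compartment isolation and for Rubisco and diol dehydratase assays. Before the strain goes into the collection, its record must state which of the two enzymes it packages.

1. Divide the culture before lysis, so that the starting material matches.
2. Put one portion through the standard carboxysome purification and the other through the standard Pdu purification. In such cells, each recovers its own enzyme's activity and none detectable from the other, although both yield similarly sized particles and carboxysome shell proteins.
3. Change neither protocol, because a blend isn't established to recover both compartments.
4. Assay both enzymes in both preparations at equal protein, to reveal what each misses.
5. Complete the strain record from all four measurements together.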